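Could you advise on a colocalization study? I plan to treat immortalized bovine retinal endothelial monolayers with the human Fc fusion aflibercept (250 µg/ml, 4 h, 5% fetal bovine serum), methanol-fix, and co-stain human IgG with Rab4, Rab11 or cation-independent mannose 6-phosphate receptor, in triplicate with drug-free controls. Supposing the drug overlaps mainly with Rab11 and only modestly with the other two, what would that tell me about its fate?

My first question is whether a human Fc can use the sorting machinery of a bovine cell. If it bound the bovine neonatal Fc receptor (FcRn) poorly, it would drift towards degradation for reasons irrelevant to patients. But human IgG binds bovine FcRn well, and fetal serum contains little IgG to compete with 250 µg/ml of drug. Failed binding should also favour late endosomes, the opposite of the supposed pattern, so I would dismiss this worry.

Next I wonder what the stain could miss. Degraded drug loses its epitopes, and the mannose 6-phosphate receptor marks the trans-Golgi network and late endosomes, being largely absent from lysosomes. Modest overlap therefore cannot exclude some degradation, particularly if this dose partly saturates FcRn. That limits any estimate of the fraction recycled, but it would not create a predominant Rab11 signal. Modest Rab4 overlap doesn't trouble me either, since cargo passes quickly through that compartment and four hours of loading favours places where it lingers.

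I would read the result as showing that most of the detectable intracellular aflibercept enters the Rab11 recycling pathway, consistent with FcRn-mediated salvage and eventual release from the cell. The images would not establish FcRn dependence or distinguish return to the same surface from transcytosis, since Rab11 serves both routes. To follow its fate further, I would wash out the drug and measure intact aflibercept in cells and medium over time, with and without a lysosomal inhibitor.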